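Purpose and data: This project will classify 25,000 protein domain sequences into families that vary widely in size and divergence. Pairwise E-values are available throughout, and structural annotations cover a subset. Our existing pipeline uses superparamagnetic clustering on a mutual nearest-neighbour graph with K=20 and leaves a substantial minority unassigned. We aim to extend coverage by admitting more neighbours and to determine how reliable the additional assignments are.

**Rationale.** Comparing total errors at two values of K cannot establish the reliability of additions. A much larger K also adds edges to established clusters, whose members may account for most new errors while newcomers are largely correct. We will therefore protect earlier assignments as K increases.

**Scoring.** Clusters containing at least four annotated members will receive the annotation shared by at least half of them. We will count true positive (TP), false positive (FP) and false negative (FN) labels and define the error rate as (FP+FN)/(TP+FN).

**Error attribution.** Because evidence on where added errors fall is sparse, we will compare K=20 with an all-neighbour run, partitioning error counts as follows:

Error change = change among shared sequences + errors among gained sequences − former errors among lost sequences.

**Primary procedure.**

1. Pairs with E-values above 0.1 will be excluded, and distances will be d = −1/log10(E).
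2. Clustering will begin at K=2 with 20 spin states. Temperature will rise from near zero to complete melting in increments of 0.01. Each increment will run for 200 iterations from the preceding configuration. Neighbours with spin correlation above 0.5 will be linked, and we will verify that finer increments make little difference.
3. Leaves will be extracted across all temperatures. A leaf is a cluster that melts without separating into two or more subclusters of at least three members.
4. Leaf assignments will be frozen, and each leaf will be reduced to the member with the smallest summed distance to the others.
5. Representatives and unassigned sequences will pass through the same cycle at K=6, 20, 64 and all neighbours. Representatives will be scored by their earliest assignment.

**Evaluation and stopping.** Each stage will be compared with fixed-K runs for coverage and error. Sensitivity will be reported both including and excluding unclustered sequences as misses. We will stop when additions fall below an accuracy threshold chosen beforehand.

**Limitations.** Frozen mistakes cannot be corrected by later stages, and coverage may improve without any gain in accuracy.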